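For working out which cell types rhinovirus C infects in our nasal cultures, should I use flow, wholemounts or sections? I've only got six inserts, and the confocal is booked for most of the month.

I'd use wholemounts. Rhinovirus C infects scattered cells, mostly ciliated ones, so you want to survey a large area with the cells intact. Fixed inserts keep for a few weeks in PBS at 4°C, and one or two confocal sessions should cover it.

1. Use four infected inserts and two mocks. Fix at about 12 hours, before many infected cells are shed, in 4% paraformaldehyde for 20 minutes.
2. Halve each membrane to get two panels per insert, notching the pieces so you know which side is up.
3. Permeabilise in 0.2% Triton, block, and stain overnight for dsRNA with DAPI. Add acetylated tubulin and FOXJ1 to one half, and MUC5AC and KRT5 to the other. Check species and isotypes, as the usual dsRNA antibody is mouse IgG2a.
4. Check the staining on a widefield microscope, then take five or more random, full-depth confocal stacks per piece, aiming for 100 infected cells per insert.
5. Count FOXJ1-positive cells as ciliated and record tufts separately, because infected cells can lose apical tubulin while keeping FOXJ1. This may not hold in every culture, so check that tuftless FOXJ1-positive cells are commoner among infected cells than in mocks, and that tufted infected cells keep FOXJ1.

Flow is better for precise percentages across many samples, but it consumes whole inserts, and dissociation damages ciliated cells. Sections show the layers well on a widefield microscope, so they're the fallback if you get no confocal time, though each contains few infected cells.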